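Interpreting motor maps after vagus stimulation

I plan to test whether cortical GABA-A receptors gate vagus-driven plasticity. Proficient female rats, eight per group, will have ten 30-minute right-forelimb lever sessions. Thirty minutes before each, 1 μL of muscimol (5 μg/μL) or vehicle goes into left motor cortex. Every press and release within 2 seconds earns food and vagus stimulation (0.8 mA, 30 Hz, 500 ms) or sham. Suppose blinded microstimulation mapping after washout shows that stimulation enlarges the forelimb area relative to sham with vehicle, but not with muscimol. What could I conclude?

Let's draw the chain that produces a larger map. The rat presses, the press triggers vagus stimulation, and many such pairings change which movements we can evoke from cortex. The map records the accumulated result, so breaking any link gives us the same missing expansion.

Now we add muscimol. At 5 μg/μL it is about 44 mM, and the 5 μg dose is several times the roughly 0.1–1 μg commonly used to inactivate a cortical region. We are putting it into the hemisphere controlling the working paw, and its effect lasts hours, covering the whole session. Rats can manage some well-learned movements without motor cortex, so pressing may not vanish, but acute inactivation on this scale will probably reduce it severely. Every lost press removes both practice and a stimulation.

What would we see if GABA-A receptors had no special gating role? Vehicle rats would earn their pairings and show expansion, while muscimol rats would earn few and show little or none. That is exactly your proposed result. The muscimol sham group cannot resolve this, and washout does not restore the missed pairings.

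Even if pressing survived, we would have a second problem. Silencing cortex with an agonist removes the activity that stimulation is meant to reinforce, which says little about whether normal GABA-A signalling acts as a gate.

So we could conclude only that this muscimol regimen prevented expansion, most likely by disrupting the task and its paired stimulation. Before committing the groups, we should pilot much lower doses, recording presses, movement quality and stimulations delivered, and find one that preserves performance. We should also include vehicle rats capped at the muscimol rats' number of pairings. Simply giving inactive rats extra stimulation would not restore its timing with movement. Loss of expansion despite matched movements and pairings would then support a gating role.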